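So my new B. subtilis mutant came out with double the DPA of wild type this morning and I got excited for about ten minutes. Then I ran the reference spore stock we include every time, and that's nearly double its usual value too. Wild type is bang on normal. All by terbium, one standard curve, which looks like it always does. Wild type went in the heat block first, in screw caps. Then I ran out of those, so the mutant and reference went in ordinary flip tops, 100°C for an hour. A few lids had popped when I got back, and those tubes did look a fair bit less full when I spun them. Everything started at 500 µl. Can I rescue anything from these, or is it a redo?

You can probably rescue an estimate. Evaporation from the flip tops almost certainly concentrated the DPA, and since the reference also nearly doubled, your mutant is probably close to wild type.

1. Measure what's left in each tube, including unpopped ones, and add back the volume you removed for the assay.
2. Multiply each concentration by that total in µl divided by 500.
3. Check that the corrected reference returns to its usual value. If so, the corrected mutant values are reasonable provisional numbers.

If the tubes are gone or spat liquid, it's a redo, since scaling to the reference ignores uneven losses. I'd repeat before reporting anyway, with all three together in screw caps. Weigh them before and after heating, and replace any loss with water.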